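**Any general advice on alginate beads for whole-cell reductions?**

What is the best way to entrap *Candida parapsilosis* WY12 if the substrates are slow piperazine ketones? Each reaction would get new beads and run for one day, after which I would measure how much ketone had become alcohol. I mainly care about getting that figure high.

**Top answer**

The customary bath is calcium chloride, but on these substrates it gives up around 10–30 percentage points of conversion compared with zinc. That holds for your strain on a limited range of slow piperazine ketones, whereas easy ketones show almost no gap.

Drop the cell–alginate mixture into chilled 2% w/v zinc chloride and let it harden for 12 hours. Rinse three times in 50 mM Tris, pH 7.5, saving the liquids for metal disposal. Calcium beads survive repeated use better, but since you start anew each time, go with fresh zinc beads.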